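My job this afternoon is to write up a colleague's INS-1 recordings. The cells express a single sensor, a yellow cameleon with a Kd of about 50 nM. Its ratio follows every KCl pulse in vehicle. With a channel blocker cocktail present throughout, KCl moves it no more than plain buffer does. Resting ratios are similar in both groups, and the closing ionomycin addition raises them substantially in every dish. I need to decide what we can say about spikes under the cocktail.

Can I take this flat trace at face value? I would hesitate if it came from an early RCaMP. With a Kd near 1 μM, that sensor can overlook a rise of a hundred nanomolar, and I would want sister dishes with a high-affinity indicator before concluding anything.

These recordings already use a 50 nM sensor, so that affinity gap is absent. Ionomycin also drives the ratio well above rest, including in treated dishes, which tells me the sensor was not saturated beforehand. The vehicle responses show that the stimulus worked. I see no reason to add another indicator.

I will process the files normally by subtracting background, dividing yellow by cyan, and normalizing to the prestimulus baseline. For each cell, I will look for rises that track KCl, recover afterward, and exceed the plain-buffer response. Provided that scoring agrees with the traces as they appear, I will write that no KCl-evoked spikes were detectable under the cocktail. I will keep the word "detectable" and show the controls alongside.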